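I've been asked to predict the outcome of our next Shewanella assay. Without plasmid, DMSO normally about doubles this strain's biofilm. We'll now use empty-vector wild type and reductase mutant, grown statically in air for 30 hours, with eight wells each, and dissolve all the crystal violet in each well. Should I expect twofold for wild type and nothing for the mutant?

That forecast treats a composite as though it were one thing. A composite moves only in proportion to the share held by its moving part. I remember this from the illusion in which a rubber hand feels like an extra hand of one's own. Using a left hand for a right weakens ownership while doubled touch persists, so the mean of the two ratings hardly shows it.

My moving part is the bottom film, where anaerobic respiration promotes attachment. The persistent part is the ring at the meniscus, which empty vector can enlarge substantially. If the bottom triples, the total doubles when the bottom starts as half the stain, but rises only 1.2-fold when it starts as a tenth. The strains could look identical, and I'd think we had lost the phenotype.

I can't know whether our vector does this, so I'll predict twofold at best, possibly far less. I'll ask for the plasmid-free pair on the same plate, with and without DMSO. Before extraction, I'll photograph walls and bottoms and score them separately. If the ring is masking the response, wild-type bottoms should still darken with DMSO more than the mutant's.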